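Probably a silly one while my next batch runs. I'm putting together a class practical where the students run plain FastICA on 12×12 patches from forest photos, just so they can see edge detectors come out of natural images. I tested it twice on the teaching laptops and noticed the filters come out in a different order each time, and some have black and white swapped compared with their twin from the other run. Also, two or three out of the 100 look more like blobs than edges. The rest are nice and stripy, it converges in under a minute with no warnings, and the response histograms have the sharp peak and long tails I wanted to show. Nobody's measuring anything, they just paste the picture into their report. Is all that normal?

Yes, all of that is normal, and your practical is ready to go. ICA has no way to determine the order or sign of its components, so each random start shuffles the filters and swaps black and white in some. Flipping both a component and its response describes exactly the same image.

Two or three blobs out of 100 are expected too. They usually capture average brightness or slow shading across the patch. Mostly stripy filters with sharply peaked, long-tailed histograms are just what you want.

If you'd like everyone's pictures to match, fix the random seed for both patch sampling and FastICA. Otherwise, one line in the handout will save you some raised hands: "Your filters may differ from your neighbor's in order and contrast polarity, and a few may look like blobs."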